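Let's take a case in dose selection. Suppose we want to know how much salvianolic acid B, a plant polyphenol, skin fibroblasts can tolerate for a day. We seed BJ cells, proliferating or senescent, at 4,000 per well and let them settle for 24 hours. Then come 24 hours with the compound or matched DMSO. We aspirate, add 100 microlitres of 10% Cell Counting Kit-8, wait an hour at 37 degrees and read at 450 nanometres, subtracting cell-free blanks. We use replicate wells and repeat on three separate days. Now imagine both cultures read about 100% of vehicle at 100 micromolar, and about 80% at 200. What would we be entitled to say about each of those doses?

The kit's tetrazolium salt turns orange when reduced by electrons from cellular metabolism, so we are measuring the number of living cells multiplied by their average reducing activity. Could a change in activity per cell be hiding deaths? To give us 100%, survivors would have to increase their activity by just enough to replace the lost cells, and do so in both proliferating and senescent cultures. That is an unlikely coincidence. We also remove the treatment medium first, leaving little polyphenol to reduce the dye directly.

We can therefore say that 100 micromolar is tolerated for 24 hours, with no detectable loss of viability by this assay in either culture. At 200 micromolar, provided the drop holds across our three days, we have a modest adverse effect, about a fifth less viable-cell signal. We need not decide whether that reflects fewer cells or less active ones, since either counts against the dose. Neither dose shows selectivity for senescent cells, and we would take 100 micromolar forward as the highest dose without a measurable effect.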